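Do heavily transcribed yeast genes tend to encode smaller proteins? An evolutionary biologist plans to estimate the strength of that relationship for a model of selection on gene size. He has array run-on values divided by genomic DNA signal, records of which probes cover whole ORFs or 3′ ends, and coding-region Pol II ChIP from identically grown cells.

Run-on values combine real transcription with a length-dependent artifact that survives DNA normalization, whereas ChIP involves no run-on labeling. On a log2 z-score scale, run-on's length curve is therefore biology plus artifact, and ChIP's approximates biology. Their difference estimates the artifact. Fit both by lowess within each probe design, and subtract (run-on curve − ChIP curve) × run-on log2 standard deviation from log2 run-on. Removing only the step between designs would exaggerate his relationship. The surviving trend is ChIP's by assumption, and support comes from one platform, so he should check independent occupancy data.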